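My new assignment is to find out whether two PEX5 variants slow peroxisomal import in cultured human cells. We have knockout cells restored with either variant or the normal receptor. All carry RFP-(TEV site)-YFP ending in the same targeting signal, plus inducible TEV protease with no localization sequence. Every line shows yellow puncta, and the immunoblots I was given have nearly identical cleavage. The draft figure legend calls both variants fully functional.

I cannot support that legend yet. Yellow puncta tell me only that cargo arrives eventually. The bands report speed only if cleavage ends on arrival, and PEX5 delivers folded cargo with whatever is attached. If TEV comes along, even a tenfold gap in import before cleavage might disappear from the blot. This is a likely explanation in yeast, without direct proof, so our cells need their own test.

What I need is the address of the freed RFP. An early cut leaves it in the cytosol, and a late cut leaves it in the organelle.

I will hold the reporter steady, titrate protease about a hundredfold, and include cells lacking it. At a common level with both red pools measurable, I will draw YFP masks on confocal images and obtain B, the background-corrected ratio of mean peroxisomal to cytosolic RFP. The share imported first is approximately f = Bv/(Bv + 1 − v). I must estimate v, the peroxisomal volume fraction, for each line. A lower f would point to slower import despite the matching bands.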